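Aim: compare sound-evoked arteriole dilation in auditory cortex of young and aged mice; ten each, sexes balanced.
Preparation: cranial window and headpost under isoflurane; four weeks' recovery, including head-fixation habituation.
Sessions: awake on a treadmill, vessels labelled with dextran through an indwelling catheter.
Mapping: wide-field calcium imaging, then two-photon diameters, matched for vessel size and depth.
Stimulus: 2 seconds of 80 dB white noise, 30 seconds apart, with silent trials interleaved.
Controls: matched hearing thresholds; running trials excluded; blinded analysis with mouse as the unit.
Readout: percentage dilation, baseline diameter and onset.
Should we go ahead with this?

Older mice often hear less well, and a weaker response to the same noise could easily be mistaken for vascular ageing. Matching hearing thresholds addresses the main form of that problem. It does not guarantee identical cortical activity at 80 dB, but the stated aim is to compare sound-evoked dilation, which does not require identical activity. The calcium mapping also places the measurements in responsive cortex in each animal, so a smaller response is unlikely to come from simply missing the auditory area.

The preparation could distort the comparison if anaesthesia or surgical inflammation affected the ages differently. Isoflurane is a strong vasodilator, but it is used four weeks before imaging, and that interval also allows the acute effects of the window to settle. The indwelling catheter avoids another anaesthetic or a stressful injection just before recording. Habituation reduces restraint stress, and excluding running trials removes a major source of dilation unrelated to hearing. A noise burst may still arouse a stationary mouse. That is a residual risk for attributing the response solely to local neurovascular coupling, although it remains part of how an awake animal responds to sound.

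As for the measurement, thirty seconds should ordinarily allow arterioles to recover from a two-second stimulus. The interleaved silent trials capture spontaneous vasomotion and drift under the same microscope noise, giving each age group its own reference. Percentage dilation can mislead when resting diameters differ, but vessels are matched for size and depth, and baseline diameter is reported alongside it. Blinded analysis with the mouse as the unit prevents many vessels from masquerading as many animals. Ten mice per group can reasonably reveal a substantial age effect, though they would say little about a subtle interaction with sex.

Yes, go ahead as planned. The design already handles the likely sources of a spurious age difference, and none of the remaining limitations warrants another control or a pilot.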